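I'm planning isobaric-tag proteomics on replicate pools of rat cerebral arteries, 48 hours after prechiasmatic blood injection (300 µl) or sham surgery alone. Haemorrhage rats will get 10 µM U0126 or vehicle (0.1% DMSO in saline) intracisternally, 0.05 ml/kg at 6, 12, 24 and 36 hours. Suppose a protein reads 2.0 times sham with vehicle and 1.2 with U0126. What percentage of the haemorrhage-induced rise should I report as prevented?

Isobaric tags give relative abundance, so with sham set to 1.0, each group's rise is its linear ratio minus one. Both haemorrhage groups receive the same injections, so the difference between them reflects U0126.

The shams get no vehicle, which would matter if vehicle alone produced a sizeable part of the doubling. For a rat of roughly 300 g, though, each dose is 15 µl containing just 15 nl of DMSO. Diluted into a few hundred microlitres of cerebrospinal fluid, that is roughly 0.005%, and the fluid turns over between doses. Four such small injections are a slight stimulus beside 300 µl of blood and are unlikely to shift your baseline appreciably.

The rise is therefore 1.0 with vehicle and 0.2 with U0126, and the fraction prevented is (2.0 − 1.2)/(2.0 − 1.0). Report that U0126 prevented about 80% of the haemorrhage-induced rise, with a confidence interval from your replicate pools.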